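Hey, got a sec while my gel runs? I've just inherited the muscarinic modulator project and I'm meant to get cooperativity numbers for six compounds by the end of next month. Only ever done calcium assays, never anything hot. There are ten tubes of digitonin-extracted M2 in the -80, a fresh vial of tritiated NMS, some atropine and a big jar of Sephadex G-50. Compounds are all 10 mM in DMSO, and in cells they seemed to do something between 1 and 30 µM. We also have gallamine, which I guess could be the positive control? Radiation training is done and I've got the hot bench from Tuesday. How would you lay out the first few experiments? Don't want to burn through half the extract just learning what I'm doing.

Plan on overnight incubations. NMS binding to digitonin-extracted M2 can peak around 20 minutes, then fall for hours, apparently as sites shift to lower affinity, so early readings mislead.

Learn on one tube, aliquoted at first thaw. On Tuesday, pour 2 mL G-50 columns in buffer with 0.1% digitonin. Run extract plus 2 nM NMS, with and without 10 µM atropine, and count fractions to locate the bound peak.

Next, dilute until under 10% of tracer binds and follow binding for 21 hours at 30 °C. Expect a plateau; continuing loss suggests inactivation. Measure Kd (probably near 10 nM) on that plateau, around 15 hours, over 0.5 to 100 nM.

Then yes, titrate gallamine, which should reduce binding, with NMS near Kd. Once that works, run your six from 0.03 to 100 µM at a constant 1% DMSO, fitting the allosteric ternary complex model. Modulators can slow equilibration considerably, so start at 21 hours and extend until adding NMS first or simultaneously gives matching curves.

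Cooperativity depends on the probe, so flat curves needn't mean inactive compounds. To match your calcium data, add acetylcholine competition curves with and without modulator.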